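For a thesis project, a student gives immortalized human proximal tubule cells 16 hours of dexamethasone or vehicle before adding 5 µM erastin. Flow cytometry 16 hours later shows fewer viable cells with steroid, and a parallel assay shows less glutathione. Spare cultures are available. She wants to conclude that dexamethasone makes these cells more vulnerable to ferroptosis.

Death curves from such cultures can cross, so the group faring worse at 16 hours may fare better at 24.

Question 1. Why doesn't the glutathione result secure her conclusion?

It captures only one action. Dexamethasone also raises ferritin through the glucocorticoid receptor and reduces the labile iron that fuels lipid peroxidation. This may eventually outweigh weakened antioxidant defenses, letting control death overtake treated death.

Question 2. How should she use the spare cultures?

She should repeat the same pretreatment and harvest every four hours from death onset until most controls are dead. For each replicate and time, she calculates R = steroid-plus-erastin viability / vehicle-plus-erastin viability, using annexin V/7-AAD double-negative fractions. Reversal requires R below 1 early, R above 1 late, and a treatment-by-time interaction. Time to half-maximal death could conceal it.

Question 3. What would support an iron-based explanation?

She should measure labile iron and ferritin heavy chain beside glutathione in both phases, with steroid-only controls. Ferritin can rise before protection appears. Because the explanation rests on correlations in one line, she should also check whether ferritin knockdown removes the late benefit.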